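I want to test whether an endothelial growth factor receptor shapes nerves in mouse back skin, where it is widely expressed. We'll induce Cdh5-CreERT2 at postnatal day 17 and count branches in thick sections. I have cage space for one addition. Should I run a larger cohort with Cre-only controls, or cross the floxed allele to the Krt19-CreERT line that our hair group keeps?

Your word "endothelial" rests entirely on one promoter. A marker earns its reputation among the populations first surveyed, and elsewhere it can collect strangers, whose properties get credited to the intended group. Listeria typing suffers from this: some strains give another serotype's PCR bands, and repeating the PCR just repeats the error.

In back skin, the strangers are perineurial cells, which wrap nerve bundles. They express VE-cadherin and are recombined by your driver, and losing the receptor Alk1 in them can increase branching. A larger cohort, even with Cre-only controls, could simply make you more confident in wrongly crediting vessels.

Choose the cross, since Krt19-CreERT reaches perineurium and spares skin vessels. It labels sparsely, so include a reporter and compare branch points per labeled nerve in mutants and controls. Match hair cycle stages and inspect the follicles, which it also targets. Reproducing the phenotype would support a perineurial role, while a negative result might reflect sparse deletion. Write "Cdh5-expressing cells" until a driver verified to spare perineurium supports "endothelial."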